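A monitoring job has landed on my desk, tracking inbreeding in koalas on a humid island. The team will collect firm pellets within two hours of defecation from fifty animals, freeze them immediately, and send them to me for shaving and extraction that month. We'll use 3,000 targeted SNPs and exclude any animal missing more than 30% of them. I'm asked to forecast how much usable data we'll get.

My instinct says plenty, given such fresh material. But the plan relies on whittling a microscopic covering off something much bigger. That sort of separation is probably both incomplete and dirty, with part of the covering missed and part of the core included, however well the object was stored.

The covering is what carries the koala genotype, while the core contributes leaf debris and inhibitors. That suggests a shortfall without telling me its size. For that I need the known behaviour of frozen, shaved koala pellets, which is to leave roughly two thirds of loci uncalled. So I expect about 1,000 calls per animal on average, where our filter demands 2,100. Most animals would probably be excluded, and the remainder could hardly describe the island.

I'll send that forecast with a revised protocol. Collectors should shake each fresh pellet in lysis buffer, using the kit's starting volume in a tube with room for movement. They should keep it intact, take it out, and freeze just the wash at −20°C. I'll extract directly from the liquid within the month. Then I'd expect around 2,500 calls per animal, near what tissue gives. The evidence is limited, so I'll pilot it and look at the worst samples before promising how many will pass.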